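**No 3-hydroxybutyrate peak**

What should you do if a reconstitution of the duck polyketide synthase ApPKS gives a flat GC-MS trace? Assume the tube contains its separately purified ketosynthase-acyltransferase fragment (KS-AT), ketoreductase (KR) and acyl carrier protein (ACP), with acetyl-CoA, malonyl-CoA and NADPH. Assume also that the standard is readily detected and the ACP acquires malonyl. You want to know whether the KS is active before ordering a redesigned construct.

Repeat the assay with *Escherichia coli* ACP. Separated ApPKS domains give product with that carrier, whereas their own ACP is loaded but gives none detectable. Your blank therefore cannot show that the KS is dead. Changing ACP boundaries, time, temperature or substrate concentrations does not help, and the KS-only fragment behaves the same way.

1. Prepare duck and bacterial carriers at equal concentrations of holo-ACP, the form with the phosphopantetheine arm.
2. Verify loading of both, and acetyl priming of the KS, by mass spectrometry or radiolabeling. If either is missing, start by trying active AT, or preload armless apo-ACP using acyl-CoA and the transferase Sfp.
3. For each carrier, combine 100 µM ACP, 5 µM KS-AT, 5 µM KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH in 50 mM phosphate (pH 7.5), 1 mM DTT and 10% glycerol. Include controls lacking KS and containing the KS inhibitor cerulenin.
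4. Leave 50 µL at room temperature for three hours.
5. Release product with 0.35 M KOH at 65 °C for 20 minutes. Acidify, extract into ethyl acetate, dry, treat with methoxyamine and silylate.
6. Identify 3-hydroxybutyrate by GC-MS against the standard.

If both carriers give blanks, check that KR reduces each acetoacetyl-ACP. If it does, suspect your KS fragment and try intact ApPKS.

If only bacterial ACP works, exclude contaminating host enzymes by confirming that a KS active-site cysteine-to-alanine mutation abolishes product.

The native blank could reflect poor KS contact or failed reduction. To investigate, omit KR and seek native acetoacetyl-ACP by phosphopantetheine-ejection mass spectrometry, which resolves its 2 Da difference from malonyl-ACP. Finding it points to failed reduction, so assay without KR. Missing it settles nothing, because it is unstable.

Although the bacterial carrier reveals neither the native rate nor the final product, a confirmed signal demonstrates one condensation. With that in hand, keep your construct.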